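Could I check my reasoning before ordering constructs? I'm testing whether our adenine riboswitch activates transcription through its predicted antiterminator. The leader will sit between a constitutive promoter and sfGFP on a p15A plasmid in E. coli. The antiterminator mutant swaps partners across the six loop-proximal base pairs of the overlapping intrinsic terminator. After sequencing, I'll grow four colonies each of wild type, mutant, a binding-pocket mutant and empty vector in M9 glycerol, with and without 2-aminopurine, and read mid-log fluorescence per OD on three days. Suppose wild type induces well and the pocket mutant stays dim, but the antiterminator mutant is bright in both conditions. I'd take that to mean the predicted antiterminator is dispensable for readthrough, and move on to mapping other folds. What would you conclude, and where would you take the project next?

Let me trace what each explanation predicts. If the antiterminator is required and the mutation disrupts only that fold, the terminator should win and the cells should stay dim. If the antiterminator is irrelevant and the terminator still works, the mutant should resemble wild type, remaining dim until ligand arrives. Brightness without ligand fits neither prediction. It suggests that the off state has been lost.

Could something else supply the brightness? Although 2-aminopurine fluoresces, it does so in the ultraviolet, well away from sfGFP, and the empty vector covers background. It could alter growth or plasmid copy number, but that would not explain bright untreated cells. Endogenous adenine is available to wild type too, so it would explain the result only if the mutant had become much more sensitive. A newly created promoter is possible, though less likely.

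The swap itself concerns me most, because those bases also build the terminator. Exchanging partners preserves complementarity on paper, but it can change stacking, the pair that closes the loop, and competing pairings in the nascent RNA. The loop-proximal stem is where the hairpin starts to form, and it must do so during the brief time polymerase spends at the U-tract. A hairpin that looks stable in a folding prediction could therefore terminate poorly. If it does, polymerase has nothing to overcome, and the construct would be bright whether or not wild type needs its antiterminator. The dim pocket mutant cannot exclude this, since it retains the original terminator.

I am confident that this result would not show the antiterminator to be dispensable, and I think a weakened terminator is the likeliest cause. Before mapping other folds, I would make two changes. First, order wild-type and swapped terminators alone in the same reporter, to test whether both stop transcription. Second, disrupt the antiterminator from its upstream strand, sparing the terminator and ligand-binding core where the overlap allows. Loss of induction there would support your original model.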